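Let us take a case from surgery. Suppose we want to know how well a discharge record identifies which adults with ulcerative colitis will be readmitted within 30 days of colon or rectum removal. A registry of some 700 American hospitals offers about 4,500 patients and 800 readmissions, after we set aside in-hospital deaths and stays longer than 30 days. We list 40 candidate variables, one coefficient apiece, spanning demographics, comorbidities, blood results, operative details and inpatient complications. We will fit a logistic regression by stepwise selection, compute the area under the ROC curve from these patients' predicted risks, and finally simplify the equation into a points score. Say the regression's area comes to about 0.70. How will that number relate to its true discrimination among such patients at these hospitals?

Let's follow one patient. She has her operation, recovers on the ward, perhaps develops an ileus, and goes home, where dehydration or an abscess may bring her back. Her record freezes at discharge, so inpatient complications are fair predictors, provided we count only those known by then. Her clock started at surgery, so a long stay leaves fewer days for readmission, but that is equally true of future patients and doesn't inflate our estimate for this outcome.

The more serious worry is that she helps choose and fit the equation that then scores her. Stepwise selection will pick up some accidents of this sample, so let's size that. We have 800 readmissions for 40 candidate coefficients, or 20 apiece. An area of 0.70 corresponds to about 0.74 standard deviations between readmitted and other patients, or 0.55 when squared. Each candidate contributes chance squared separation of roughly 1/800 plus 1/3,700, making about 0.06 for all 40. Noise therefore supplies only around a tenth of the total. Allowing also for those noisy weights hurting predictions in new patients, we lose roughly 0.02 of area. A substantial collapse would need far fewer events or a much wider search.

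So we should read 0.70 as a slightly optimistic but sound estimate, with true discrimination among such patients probably about 0.68 to 0.69 and sampling uncertainty of roughly 0.02 either way. Bootstrapping the whole procedure, including selection, would refine that correction. The points score may lose a little more through rounding and needs its own area.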